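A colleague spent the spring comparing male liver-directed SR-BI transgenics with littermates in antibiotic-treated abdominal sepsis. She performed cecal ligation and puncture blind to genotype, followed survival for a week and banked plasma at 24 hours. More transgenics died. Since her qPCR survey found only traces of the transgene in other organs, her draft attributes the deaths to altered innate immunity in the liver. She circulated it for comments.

The overexpressed receptor clears HDL cholesterol, which is also what mouse adrenals store for making corticosterone. These glands can therefore be nearly out of lipid before surgery, however clean the qPCR survey looks. The draft cannot yet separate an immune mechanism from a weak stress response.

She should assay corticosterone in the banked plasma, comparing septic transgenics with septic littermates. She should also determine the percentage of cortex occupied by Oil Red O droplets in resting and 24-hour adrenals.

The essential addition is a four-arm survival experiment crossing genotype with steroids or vehicle. Dosing starts immediately after the operation with subcutaneous 6α-methylprednisolone at 1.6 mg/kg and fludrocortisone acetate at 40 µg/kg, in 20 mL/kg saline with 3% dimethyl sulfoxide. Half doses follow on each of the next four days.

Equal survival in the two treated groups would settle nothing, because steroids can increase deaths among littermates. Treated transgenics must outperform transgenics given vehicle, with lipid and hormone deficits to match. This explanation has limited supporting evidence, so her own measurements should decide the revision.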